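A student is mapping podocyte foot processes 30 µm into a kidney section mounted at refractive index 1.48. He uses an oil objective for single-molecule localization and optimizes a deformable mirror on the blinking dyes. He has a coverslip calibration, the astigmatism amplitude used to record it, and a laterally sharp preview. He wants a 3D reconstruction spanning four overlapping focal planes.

**What matters most before recording?** He should increase the astigmatism for this depth. He simulates the point spread function at 30 µm, retains the aberrations his mirror leaves uncorrected, and selects the amplitude that reproduces his coverslip curve of width difference against z.

**Why not reuse the original amplitude?** Leftover higher-order spherical aberration makes spots less elliptical, even in nearly matched tissue. Heights would shrink, and the planes might not connect.

**Would a fresh calibration suffice?** It would not, because the flatter curve still magnifies width uncertainty into poor axial precision.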